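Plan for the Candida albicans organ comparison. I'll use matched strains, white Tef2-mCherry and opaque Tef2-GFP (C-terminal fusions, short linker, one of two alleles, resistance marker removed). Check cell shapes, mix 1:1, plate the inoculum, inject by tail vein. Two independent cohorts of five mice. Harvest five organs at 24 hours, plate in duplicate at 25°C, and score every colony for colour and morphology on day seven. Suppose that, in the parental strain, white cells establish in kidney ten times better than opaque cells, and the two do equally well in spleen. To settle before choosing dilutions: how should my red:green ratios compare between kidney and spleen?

The straightforward expectation is a red:green ratio of about 10:1 in kidney and 1:1 in spleen, after dividing each by the ratio in the plated inoculum.

Could the tags or switching distort that? One fluorophore might cost more fitness than the other, but both are fused to the same protein on just one allele, and any general cost would shift both organs together. It would take a large, organ-specific cost to erase a tenfold difference in 24 hours, and nothing here suggests one. Opaque cells can switch to white at body temperature, but they stay green, so colour still records what was injected. Any switching would also be part of the parental behaviour I am assuming, and scoring morphology will reveal it as green colonies with white form.

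So the expectation holds, and the kidney ratio should be roughly ten times the spleen ratio. Only about 9% of kidney colonies will be green, so I'll bracket dilutions to give 150–200 colonies per plate, or roughly 30 green colonies per duplicate pair. About 100 per plate will do for spleen.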